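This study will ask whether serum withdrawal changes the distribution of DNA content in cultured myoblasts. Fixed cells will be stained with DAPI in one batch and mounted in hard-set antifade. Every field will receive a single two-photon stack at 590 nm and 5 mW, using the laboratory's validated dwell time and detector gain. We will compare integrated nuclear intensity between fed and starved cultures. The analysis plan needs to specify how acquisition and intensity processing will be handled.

We will keep the validated protocol and compare background-subtracted nuclear intensities directly. Each nucleus will be segmented, its intensity summed through the stack, and the distribution summarised for each culture. Independent cultures will be the replicates, and slides from the two conditions will be imaged in alternating order.

The relationship between power and bleaching becomes important when fading at one power is used to forecast fading at another. For fixed, mounted DAPI at 590 nm, a cubic forecast gives a 27-fold increase on tripling, whereas the real increase within 2.5–10.5 mW is about three- to ninefold. A study moving to higher power would budget for ninefold and compare the two settings at matched photon counts.

This design contains no such forecast. Both groups receive 5 mW for the same exposure, and each field is acquired once, so no bleaching exponent enters the analysis. We will add no power series or power-dependent correction, and will acquire all fed and starved slides with the established settings.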